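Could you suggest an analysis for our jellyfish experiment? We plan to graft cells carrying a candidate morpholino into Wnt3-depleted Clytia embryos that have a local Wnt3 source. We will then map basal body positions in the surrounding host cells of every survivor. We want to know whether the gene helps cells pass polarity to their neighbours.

Score graft shape before polarity. Very roughly a third of grafts integrate poorly, protrude and act as aboral poles, reorienting host cells without any candidate knockdown. Pooling all survivors could credit that to your gene.

Make matched control grafts lacking only the candidate morpholino. Take actin z-stacks of uncompressed embryos, exclude protruding grafts, and report their frequency per treatment. Then compare each graft's oral, lateral and aboral neighbours. Strabismus or Flamingo knockdown reverses only the aboral ones, and only away from the Wnt source. Base your conclusion on flush grafts far from that source.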